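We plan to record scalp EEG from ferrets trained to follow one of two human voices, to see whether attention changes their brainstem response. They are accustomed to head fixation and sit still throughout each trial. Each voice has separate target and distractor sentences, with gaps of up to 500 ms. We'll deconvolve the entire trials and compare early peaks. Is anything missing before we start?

Movement would be most people's first question, but your animals sit still.

I'd look at the breaks in stimulation. If a slower system reacts to them, and reacts differently according to the task, deconvolution can blend that difference into the earliest lags.

In humans, 500 ms pauses evoke large cortical offset and onset responses that depend on attention. They produce a gradual shift spanning zero lag, easily misread as a brainstem change. Ferret cortex may do likewise, but that is a suspicion, and the relevant gap length could differ.

First make the same sentences serve as targets and distractors, in counterbalanced order, because matching voices doesn't match responses. Then average pilot EEG around gaps of different lengths to find which evoke cortical responses. Zero the EEG during those gaps in either voice, and deconvolve both streams from that record. The baselines before zero should agree before you interpret any peak difference.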